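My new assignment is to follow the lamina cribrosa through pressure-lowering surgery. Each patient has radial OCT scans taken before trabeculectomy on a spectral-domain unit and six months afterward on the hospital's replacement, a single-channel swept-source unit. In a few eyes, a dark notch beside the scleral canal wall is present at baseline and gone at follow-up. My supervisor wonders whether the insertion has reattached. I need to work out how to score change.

Conventional OCT brightness depends on how well the returning polarization matches the reference beam, and scleral collagen alters that polarization. Either of our machines could therefore paint a notch onto an intact insertion. Neighboring radial scans could share it, so their agreement won't help me.

Disappearance after a device change makes me suspicious, but that is an unvalidated test. Nor can I trust a notch just because both machines show it.

For notches still present, I'll request dense polarization-diversity volumes with balanced reference powers. I'll first recover each notch in the coherent sum of the complex channels, |E1 + E2|², to establish the location. Then I'll examine |E1|² + |E2|² on that slice and en face. Restored tissue means artifact, and an unshadowed gap that remains supports a defect.

New scans cannot recover the preoperative state. I'll score those baseline notches as suspected defects with birefringence artifact not excluded, name both devices, and keep central holes separate. If the reattachment story collapses when I recode some notches as intact, we shouldn't claim it.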